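Methods that recover some sequences badly can make plentiful things look missing. I've been reading about two examples.

In bacterial drafts built from short unpaired reads, transfer RNA genes disappear because they sit in repeats that no read can bridge. Sequencing the same way again won't bring them back.

At extreme GC content, assemblies founded on short reads can also lack whole gene clusters, perhaps from library bias or collapsed repeats. Assembling long reads separately can reveal them. Both losses survive generous coverage.

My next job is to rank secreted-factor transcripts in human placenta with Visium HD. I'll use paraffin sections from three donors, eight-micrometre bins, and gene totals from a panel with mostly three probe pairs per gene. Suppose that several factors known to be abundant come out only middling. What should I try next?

Buying more reads would be tempting, but my probes might be the equivalent of those badly recovered regions. A factor detected at only one of three sites would slide down the list at any depth, and I'd underrate it. Unlike the assemblers, I may get a diagnosis without another kind of data.

In Flex, which uses similar chemistry, probes for a single gene can be separated by over a hundredfold, with one doing nearly all the work. The explanation is untested, and I can only suspect the same of my sections.

So I'll first get per-probe means across tissue-covered bins, pooling donors and keeping zeros. If they're uneven, I'll try removing probes below 0.2 of each gene's best, averaging the rest, and normalising. That isn't a proven correction, so I'll compare against the sums and repeat at 0.1 and 0.3.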